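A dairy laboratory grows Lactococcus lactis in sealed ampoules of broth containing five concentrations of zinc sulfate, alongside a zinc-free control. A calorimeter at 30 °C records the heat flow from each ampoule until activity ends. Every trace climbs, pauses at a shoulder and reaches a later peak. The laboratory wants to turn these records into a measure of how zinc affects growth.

Growth releases heat, so cumulative heat H tracks biomass, while H0 − H tracks remaining nutrient, H0 marking exhaustion. Heat flow is biomass times a saturating rate:

P = r0·H·(H0 − H)/(H0 − H + Hf).

For small H, the growth rate becomes r0·H0/(H0 + Hf). Zinc could therefore raise both the maximal rate r0 and the half-saturation constant Hf, lowering apparent affinity, without changing early growth. Later phases have their own parameters, which that rate never samples. Hence plot P against H, fit each phase separately, and compare both parameters with the control's matching phase.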